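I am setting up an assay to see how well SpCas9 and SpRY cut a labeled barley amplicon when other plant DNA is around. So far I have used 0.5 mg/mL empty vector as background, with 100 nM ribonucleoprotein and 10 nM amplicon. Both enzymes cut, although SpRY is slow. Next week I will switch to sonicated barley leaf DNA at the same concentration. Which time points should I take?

Settle the barley DNA dose before the time points. Weight for weight, fragmented genomic DNA can inhibit far more than vector. At 0.5 mg/mL, SpRY may give no band, and SpCas9 may rise promptly but level off with most of the amplicon uncut. That expectation rests on salmon sperm DNA, so check it with your barley preparation.

Measure each enzyme's active fraction from the endpoint of a 1:1 reaction with target. Then run separate vector and barley series at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL, adding ribonucleoprotein last. Quench at 10 and 30 seconds and at 1, 3, 10, 30 and 120 minutes.

Fit the fraction of all amplicon cut to Y = A(1 − exp(−kt)), adding a second phase if the data define one. Let A float and report it beside k. Barley DNA may mostly reduce how much SpCas9 cuts, and scaling curves to their endpoints would erase that effect.

If SpRY stays flat, record a detection limit and use less barley DNA before trying longer incubations. Compare rates where both enzymes yield measurable product.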